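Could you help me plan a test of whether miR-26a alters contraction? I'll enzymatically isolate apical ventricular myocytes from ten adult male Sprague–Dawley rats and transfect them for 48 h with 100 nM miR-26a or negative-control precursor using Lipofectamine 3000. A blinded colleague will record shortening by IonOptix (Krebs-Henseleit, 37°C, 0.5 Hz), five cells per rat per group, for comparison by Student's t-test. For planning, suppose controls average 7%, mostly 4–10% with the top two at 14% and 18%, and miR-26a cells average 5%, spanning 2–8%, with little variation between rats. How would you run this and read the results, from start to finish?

A fall from 7% to 5% suggests that miR-26a reduces shortening by nearly 30%. Could the controls at 14% and 18% be creating that gap? With 50 cells per group, removing both only lowers the control mean to about 6.6%, leaving roughly four-fifths of the difference. They also increase the variance, which works against significance. Keep them unless they fail your preset quality criteria.

Split each rat's isolate between the two treatments on laminin, and confirm miR-26a delivery at 48 h. Have your blinded colleague select rod-shaped, striated cells that are quiescent at rest and follow pacing. Once contractions are steady, average about ten twitches per cell, alternating which group is recorded first. Then average each rat's five cells per treatment and run your t-test on the ten pairs, reporting the difference and its 95% confidence interval.

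With so little variation between rats, your numbers should be clearly significant. The reading holds: miR-26a reduces shortening by about two percentage points under these conditions.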